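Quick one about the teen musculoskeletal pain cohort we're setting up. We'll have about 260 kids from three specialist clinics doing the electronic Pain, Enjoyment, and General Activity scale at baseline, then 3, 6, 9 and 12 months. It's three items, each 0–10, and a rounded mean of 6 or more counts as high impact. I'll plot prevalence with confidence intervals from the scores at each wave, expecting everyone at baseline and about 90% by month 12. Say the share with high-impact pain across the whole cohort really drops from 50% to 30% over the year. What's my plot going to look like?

Let's start with what moves the score: each teenager's rating of recent pain and its interference. A rounded mean of 6 means a total of at least 17 out of 30, and that rule is identical at every wave. Good and bad weeks push individuals across it in both directions. Recruiting during flares could produce some decline without any treatment benefit, but that affects why prevalence fell, and we are only plotting whether it did.

Could missing children fake or hide the drop? At month 12 we have about 234 responders, and 78 of the full 260 have high-impact pain. If all 26 missing children were high impact, we would see 52/234, or 22%. If none were, we would see 78/234, or 33%. If true prevalence had stayed at 50%, even the most selective dropout would only take us to 44%. Realistic attrition should shift the endpoint by just a few points.

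So we should see a clear fall from about 50%, with a 95% interval of roughly 44–56%, to about 30%, with an interval of roughly 24–36%. The middle points will depend on when the children improve, and neighbouring intervals may overlap, but baseline and month 12 should be well separated.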